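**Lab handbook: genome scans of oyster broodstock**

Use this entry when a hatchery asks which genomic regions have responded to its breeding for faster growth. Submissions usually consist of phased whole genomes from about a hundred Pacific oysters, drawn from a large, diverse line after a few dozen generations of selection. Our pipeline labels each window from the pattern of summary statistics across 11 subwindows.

1. Add partial hard, partial soft and their linked classes to the standard five. Models trained solely on fixed sweeps mostly label centered, unfixed hard sweeps as linked, and seldom as soft.
2. Simulate about 2,000 regions per class under the line's history, ending partial sweeps at frequencies of 0.20 to 0.99, because progress differs among loci.
3. Retrain, which should restore most missed hard sweeps with little harm to other classes.
4. Compare five-class and nine-class confusion matrices on withheld simulations, because outcomes elsewhere are mixed and oysters may differ.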